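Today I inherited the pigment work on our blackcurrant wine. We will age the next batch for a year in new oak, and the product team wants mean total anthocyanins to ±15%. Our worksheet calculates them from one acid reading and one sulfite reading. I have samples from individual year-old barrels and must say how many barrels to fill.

A small difference between two larger readings magnifies their variation. In aged grape wine, this calculation can give a between-barrel coefficient of variation (CV) of 30–50%, tenfold that of color. Blackcurrant may differ, so I will measure ours, then solve n = (t × CV/15)² at 95% confidence with n − 1 degrees of freedom. That could mean dozens of barrels. Before requesting them, I will run the same samples by HPLC or the pH-differential assay. Their possible 3–10% CVs are unexplained and thinly supported, but if confirmed here, five barrels would do.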